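Someone titrating a Newcastle disease vaccine vector would naturally assume that infected cells look damaged. I read today that some lines change so little that infected wells get called negative and the titre comes out low. Visible damage is a separate requirement from infection.

My other reading was on fly ovaries. A driver used to silence genes depletes protein even in cells where its fluorescent reporter cannot be seen, probably because weak activity suffices for silencing. Staining for the protein reveals the larger territory.

I take from both that a proxy can set a higher bar than the activity does.

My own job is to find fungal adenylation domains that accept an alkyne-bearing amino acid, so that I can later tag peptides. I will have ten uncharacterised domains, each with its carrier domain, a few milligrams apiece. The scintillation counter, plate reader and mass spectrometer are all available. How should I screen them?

My habit would be pyrophosphate exchange, but that is another proxy with an added condition, liable to undercount. Activation is my infection or silencing, and the backward reaction is my damage or fluorescence. A functional domain can show no exchange, probably because it is effectively irreversible, so I might throw away the one I need. I can't switch hosts as the virologists do, so I need different chemistry.

I'll run exchange with the analogue and the natural amino acids, then put each silent domain through the same panel by hydroxylamine trapping, which bypasses reversal. That means 10 µM enzyme and 150 mM hydroxylamine for 16 hours at 30 °C, then acidic ferric chloride and readings at 540 nm against blanks. For intact mass confirmation, I'll hold analogue and ATP to about two equivalents, because some domains attach several residues and I could miss the single addition.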